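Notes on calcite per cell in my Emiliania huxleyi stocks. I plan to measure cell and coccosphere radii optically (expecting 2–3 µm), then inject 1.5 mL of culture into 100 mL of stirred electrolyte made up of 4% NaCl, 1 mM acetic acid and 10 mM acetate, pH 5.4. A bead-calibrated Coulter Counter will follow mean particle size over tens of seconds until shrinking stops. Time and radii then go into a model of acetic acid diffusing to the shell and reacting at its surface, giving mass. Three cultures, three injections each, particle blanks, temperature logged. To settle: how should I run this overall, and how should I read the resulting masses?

Run it as planned, and read each mass as a model-based estimate of mean attached calcite per cell. Measure radii on the day, run the blank, start recording before injection, and use fresh electrolyte each time. Take the dissolution time from injection to the size plateau, using one endpoint rule throughout, and use a diffusion coefficient appropriate to the logged temperature.

The model needs the bulk acid to stay nearly constant, so could the seawater or the calcite use it up? The beaker holds 100 µmol of acetic acid. At ordinary seawater alkalinity, 1.5 mL of culture neutralises roughly 3.5 µmol. Even a million cells per mL at 20 pg each adds only about 0.3 µmol of calcite. With dilution, the acid falls by roughly 5%, which is easily included in the calculation and small beside normal variation between cells.

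The timescale also fits. Diffusion to a sphere of 2.5 µm radius supplies roughly 0.03 pmol of acid per second, so a shell of 0.2 pmol should last around ten seconds, or longer with finite surface kinetics. The Coulter trace only has to show when shrinking ends, so shell porosity need not be known.

I expect masses of the order of ten to a few tens of picograms per cell, excluding shed coccoliths. I will average the injections within each culture and report the mean and spread of the three cultures.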